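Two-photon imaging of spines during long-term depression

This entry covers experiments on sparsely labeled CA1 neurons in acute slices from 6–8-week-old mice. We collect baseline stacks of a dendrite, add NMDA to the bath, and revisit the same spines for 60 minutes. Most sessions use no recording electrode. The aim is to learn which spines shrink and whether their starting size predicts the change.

1. Use carbogenated artificial cerebrospinal fluid (ACSF) with 1.3 mM MgCl₂ and 1 mM ascorbate, at 32°C and 3 mL/min. Both ingredients reportedly support cell health at these levels.
2. Prime separate NMDA and APV lines and equalize their delays. APV blocks NMDA receptors, so early arrival can prevent induction.
3. Perfuse 20 µM NMDA for 3 minutes to induce depression.
4. **Change directly to 100 µM APV for 5 minutes.** Rinsing alone can leave some neurons irreversibly depolarized, probably through continued activation by trapped NMDA. Without an electrode, the resulting injury could be scored as plasticity. Blocking receptors at this point still allows synaptic depression.
5. Resume ACSF for the remaining stacks. Do not interpret NMDA receptor signals until the antagonist has cleared.
6. Image APV-only slices on the same schedule, because time and illumination can also alter spines.
7. Document every rejected neuron, since exclusions may select for resistant cells. The protection has not been quantified, so patch some pilot cells on this microscope to confirm that they repolarize and that their evoked currents decrease.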